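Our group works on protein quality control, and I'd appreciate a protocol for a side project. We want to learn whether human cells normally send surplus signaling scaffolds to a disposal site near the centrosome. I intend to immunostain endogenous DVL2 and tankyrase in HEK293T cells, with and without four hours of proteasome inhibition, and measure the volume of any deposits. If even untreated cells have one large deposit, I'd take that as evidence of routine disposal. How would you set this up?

Build the experiment around E1B-55k, an adenoviral protein your cells already make. In HEK293, it drives endogenous DVL2, tankyrase, AXIN1 and APC into large perinuclear bodies, typically one per cell. HEK293T has these bodies too, and you should assume the same cause. A deposit in untreated cells therefore won't demonstrate routine disposal.

First, find out what your cultures contain, since labs get different results and some see largely diffuse signal. Fix with 4% paraformaldehyde, then permeabilize with 0.1% Triton X-100, allowing 15 minutes for each. Incubate with anti-E1B-55k (2A6, 1:50) and anti-tankyrase (H-350, 1:50), then with secondaries (1:500). Give each antibody step an hour at room temperature in PBS containing 4% BSA. Stain DVL2 on parallel coverslips. Take 63x wide-field Z-stacks and score bodies and viral protein overlap in roughly 100 cells. I'd expect E1B-55k to mark your deposits.

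Next comes the most informative step, because sharing a spot doesn't show dependence. Transfect E1B-55k siRNA or control siRNA at 40 nM and change the medium after 24 hours. Add inhibitor or vehicle at 68 hours, then fix and lyse matched wells at 72. Verify depletion on a blot and repeat your volume measurements. Without inhibitor, expect only about a quarter of the spherical bodies to remain, possibly alongside tankyrase-containing rods. Don't interpret that loss as clearance: in HEK293, knockdown disperses DVL2 and tankyrase without substantially reducing their amounts.

Keep measuring whatever remains near the centrosome. That location doesn't prove an artifact, and E1B-55k may be enlarging a native assembly there.

Finally, run the same treatment in an unrelated line that lacks E1B-55k, even if your deposits resist knockdown. Make that line the basis of your claim about normal cells, and take forward into turnover assays only the kinds of deposit found both there and in depleted HEK293T.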